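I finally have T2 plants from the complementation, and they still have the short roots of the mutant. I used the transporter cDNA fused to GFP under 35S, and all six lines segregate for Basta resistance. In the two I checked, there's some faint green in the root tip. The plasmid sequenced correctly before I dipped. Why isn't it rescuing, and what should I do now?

Most likely you have too little working transporter, either because GFP interferes with it or because expression is weak in the cells that need it. Faint green isn't proof of expression, since roots autofluoresce, and Basta resistance only shows that the marker works.

First, image all six lines beside the untransformed mutant at identical settings, and score root length against fluorescence in individual seedlings grown without Basta. About a quarter of a single-locus T2 will lack the transgene, which can hide partial rescue. Then run RT-qPCR and an anti-GFP blot on root microsomes. Warm the samples at 37°C instead of boiling, which aggregates transporters.

Little transcript suggests silencing or poor expression. Full-length protein stuck in the ER or a mostly free GFP band points to a troubled fusion. Intact protein in the right membrane suggests that the tag blocks activity or that 35S gives the wrong pattern.

Since transformation takes months, I'd dip now with an untagged genomic fragment, including about 2 kb of promoter and the native terminator. Alongside it, use native-promoter versions with GFP at the other end or in a cytosolic loop, and collect 15 to 20 lines each.

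If the untagged gene also fails, suspect that another mutation causes the short roots. You can check that meanwhile with a second allele or cosegregation after a backcross.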